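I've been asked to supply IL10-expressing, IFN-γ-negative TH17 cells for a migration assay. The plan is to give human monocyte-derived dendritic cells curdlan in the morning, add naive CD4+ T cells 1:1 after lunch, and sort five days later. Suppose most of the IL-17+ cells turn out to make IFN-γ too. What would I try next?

One population has only just been stimulated when it starts directing another. Anything it is slow to produce will miss the start of the response, and arriving later may not undo that start.

My slow product is active TGF-β, which holds IFN-γ down and takes many hours to emerge after dectin-1 engagement. T cells added after lunch probably set off without it, and five days together don't compensate. I could end up discarding curdlan when it can give me the cells I need.

Priming time alone can flip this phenotype, so I'd keep the stimulus and split each donor's dendritic cells between 3 h and 48 h of priming. A further 3 h co-culture would get active TGF-β1 at 20 ng/ml, which should bring co-producers down to about a fifth of IL-17+ cells if I'm right. I'd then confirm IL10 expression in cells sorted from the 48 h arm.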